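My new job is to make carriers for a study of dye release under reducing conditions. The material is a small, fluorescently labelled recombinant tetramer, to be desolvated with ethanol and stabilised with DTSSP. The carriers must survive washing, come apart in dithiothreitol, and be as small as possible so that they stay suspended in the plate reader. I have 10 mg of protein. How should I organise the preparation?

Crosslinking might seem to rule out release, but DTSSP contains a disulfide that dithiothreitol cuts. The open matter is that I have both an assembly step and a locking step, and could let them run together. When locking overlaps with assembly, temporary associations can become lasting ones, and the product may end up coarser.

For me, that would mean DTSSP meeting the tetramer as ethanol crowds it. Particles made this way get bigger with increasing dose, probably through bridging. Bigger carriers would settle faster, and I could read their drifting signal as a change in release.

So I'll form the particles without crosslinker and fix them afterward in water-based buffer. To 1 mL of protein at 3 mg/mL in phosphate-buffered saline, I'll add 4 mL of ethanol over four minutes at 600 rpm. I'll pellet at 15,000 × g for 15 minutes and sonicate into 1 mL of amine-free buffer. Then comes 5 mM DTSSP for an hour at 4 °C, followed by 30 mM Tris for 15 minutes. After washing, I'll check size and recovery, and confirm on a reducing gel that the carriers return to monomers.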